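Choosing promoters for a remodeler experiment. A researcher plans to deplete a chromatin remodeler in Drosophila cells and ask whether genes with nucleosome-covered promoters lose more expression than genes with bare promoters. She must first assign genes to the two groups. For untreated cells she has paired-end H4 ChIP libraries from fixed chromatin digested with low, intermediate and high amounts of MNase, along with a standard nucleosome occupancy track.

Grouping by the standard track would put occupied promoters in the bare group, blurring the expression comparison. Fragile nucleosomes yield short pieces even at low enzyme, and those pieces are excluded from mononucleosome tracks and overwhelmed in unfiltered ones.

Before grouping, extract fragments below 140 bp and express each digest's coverage per million such fragments. Find low-enzyme peaks within 200 bp upstream of start sites, inside mononucleosomal troughs. Where they weaken as enzyme rises, assign the gene to a third, fragile group. Treat promoters without peaks cautiously if short fragments are sparse.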